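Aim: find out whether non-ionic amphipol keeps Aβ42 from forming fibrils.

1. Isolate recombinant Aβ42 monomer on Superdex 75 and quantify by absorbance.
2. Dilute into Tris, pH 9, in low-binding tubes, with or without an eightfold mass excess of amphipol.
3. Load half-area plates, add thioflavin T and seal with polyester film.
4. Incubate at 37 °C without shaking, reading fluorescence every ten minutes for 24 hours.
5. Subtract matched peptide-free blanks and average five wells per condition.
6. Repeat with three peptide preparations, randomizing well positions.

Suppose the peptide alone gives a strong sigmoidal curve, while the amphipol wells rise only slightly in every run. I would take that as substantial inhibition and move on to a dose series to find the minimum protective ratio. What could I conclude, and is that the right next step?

Thioflavin T reports dye bound in a fluorescent state, so a low signal means fewer fibrils only if the dye detects them equally well in both conditions. Your peptide-only curve shows that the preparation aggregates and that the dye works without amphipol. The blanks show how much fluorescence amphipol produces without peptide. Neither shows whether fibrils would light up with amphipol present.

Some concerns can be set aside. Size exclusion and three preparations make stray seeds an unlikely explanation for a consistent difference. Sealing and randomization limit evaporation and position effects. Thioflavin T is less stable at pH 9, and aggregation is generally slower there, but both arms share the buffer, and the strong control curve shows that the conditions are workable.

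Interference by the polymer is harder to exclude. Although a non-ionic amphipol should not attract the cationic dye electrostatically, an eightfold mass excess provides plenty of hydrophobic material. It could take up dye, coat fibrils and block their binding sites, or favour a fibril structure that fluoresces weakly. Each would give a small, reproducible rise despite abundant fibrils, and blank subtraction would correct none of them. Real inhibition is also plausible, because amphipol could capture Aβ42 as monomers or small oligomers. However, both masking and inhibition should increase with dose, so a tidy dose series could simply identify the ratio that hides fibrils.

For now, you could conclude only that amphipol reduces thioflavin T fluorescence over 24 hours. I am confident that this is insufficient to establish inhibition, although I cannot say which explanation is true. Before the dose series, I would add one dye-independent check: examine endpoint samples from both arms by negative-stain electron microscopy, supported by measuring how much peptide pellets on centrifugation. If the amphipol samples contain few fibrils and most peptide stays soluble, proceed with the series, remembering that soluble peptide may be oligomeric. If fibrils are plentiful, the fluorescence is misleading and cannot define a protective ratio.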